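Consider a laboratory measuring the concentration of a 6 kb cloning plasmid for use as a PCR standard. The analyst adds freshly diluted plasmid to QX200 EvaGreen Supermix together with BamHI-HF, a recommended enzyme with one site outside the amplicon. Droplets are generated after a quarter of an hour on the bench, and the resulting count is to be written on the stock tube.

Adding an enzyme does not guarantee digestion. Under these conditions BamHI-HF can leave most plasmid supercoiled, which may depress counts, whereas ScaI-HF can cut most of it. Each combination of enzyme, mix and temperature therefore needs checking. Incubate about 140 ng of plasmid with 5.5 U of enzyme in 22 µL of 1× supermix for 15 minutes, in parallel at room temperature and 37 °C. Run a gel with uncut and conventionally digested controls. Repeat the count using the condition that yields the linear 6 kb band, most likely 37 °C.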